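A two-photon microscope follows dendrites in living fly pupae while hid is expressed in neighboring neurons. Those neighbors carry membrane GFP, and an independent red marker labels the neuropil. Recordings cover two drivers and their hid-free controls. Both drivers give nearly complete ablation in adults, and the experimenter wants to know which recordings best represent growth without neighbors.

Green signal comes from living membrane plus uncleared debris. It therefore falls only as death and clearance proceed, and perhaps half remains two days after onset, though this rough figure needs checking locally. Fast and slow removal converge by adulthood, so that endpoint cannot rank drivers.

Brightness also depends on optics, so take R = mean green / mean red at matched position and depth. Expression changes with age, so use same-age controls: loss = 1 − mean R(ablated) / mean R(control). Prefer the driver maximizing loss during growth with anatomy intact.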